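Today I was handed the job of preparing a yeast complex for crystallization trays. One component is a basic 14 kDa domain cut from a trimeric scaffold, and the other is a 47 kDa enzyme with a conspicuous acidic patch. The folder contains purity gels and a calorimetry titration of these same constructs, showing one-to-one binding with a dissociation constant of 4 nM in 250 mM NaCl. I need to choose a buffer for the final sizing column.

Those charged surfaces make me pause. When a weak contact depends on charge, salt can screen it enough that the column separates the partners, and I would then start around 5 mM NaCl. But these exact constructs bind at nanomolar concentrations in 250 mM, without help from the trimer. Stripping out salt would only invite adsorption and nonspecific binding. I'll use our ordinary HEPES buffer with 150 mM NaCl, load a modest excess of the small domain, and pool the shifted peak once a gel shows both proteins.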